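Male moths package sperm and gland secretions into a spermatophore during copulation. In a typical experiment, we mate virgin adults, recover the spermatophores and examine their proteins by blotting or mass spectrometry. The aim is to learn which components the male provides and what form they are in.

1. Gently remove the female five minutes into copulation, because spermatophores dissected from her can retain her proteins despite rinsing.
2. Keep the male alive. In *Spodoptera exigua*, he completes the spermatophore alone. Test other species first, and dissect immediately after mating if they fail.
3. Collect it cleanly once finished, snap-freeze it and extract with protease inhibitors. Cleavage still happens, pointing to his own proteases.
4. Compare it with natural spermatophores and virgin tracts of both sexes, because its purity is only inferred.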